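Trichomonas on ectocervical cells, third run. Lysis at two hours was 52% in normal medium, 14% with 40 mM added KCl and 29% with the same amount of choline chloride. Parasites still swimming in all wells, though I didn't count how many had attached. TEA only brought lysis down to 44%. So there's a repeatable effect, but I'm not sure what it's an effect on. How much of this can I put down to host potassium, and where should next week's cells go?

None is definitely attributable to host potassium yet. Choline reproduces 23 of the 38 points of protection, suggesting osmotic or ionic effects. The other 15 hint at selectivity in either organism, but one high dose can understate it when the control also protects. TEA settles little because it misses many channels.

I'd use next week's cells in this order:

1. Replace 40 and 80 mM NaCl with KCl or NMDG chloride, keeping osmolality constant. Alongside, titrate added KCl, NaCl and choline chloride twofold from about 3 to 50 mM, with K2SO4 at half the molarity. Lower IC50s for both potassium salts would support selectivity. Include spontaneous and maximum lysis controls for each.
2. Count attached, prelabelled parasites in parallel wells washed at 30 minutes, since swimming doesn't establish adhesion.
3. Load spare host cells with IPG-4 AM and look for potassium loss before dead-cell dye entry.

Potassium-specific protection with unchanged attachment and early host potassium loss would justify channel knockdowns. If attachment falls alongside lysis, pursue adhesion first.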